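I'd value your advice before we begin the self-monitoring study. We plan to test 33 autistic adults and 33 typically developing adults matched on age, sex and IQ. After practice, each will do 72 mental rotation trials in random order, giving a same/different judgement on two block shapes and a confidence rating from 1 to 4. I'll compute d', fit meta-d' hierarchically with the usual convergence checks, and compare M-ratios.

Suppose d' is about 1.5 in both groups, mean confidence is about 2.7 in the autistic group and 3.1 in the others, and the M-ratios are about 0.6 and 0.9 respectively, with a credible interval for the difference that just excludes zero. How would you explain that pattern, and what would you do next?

Your numbers imply a meta-d' of about 0.9 in the autistic group and 1.35 in the comparison group. Since d' is matched, the difference lies in how well confidence separates correct from incorrect answers.

Could lower confidence itself produce that? The model fits confidence criteria separately, so simply using lower ratings is largely absorbed. The independence is imperfect, particularly when ratings pile up at one end, but means of 2.7 and 3.1 on a four-point scale do not suggest severe compression. Residual bias would have to turn that modest shift into the loss of a third of metacognitive efficiency. It could contribute a little, but is unlikely to explain the gap.

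Precision matters more. At this d', 72 trials give roughly 16 errors per person, making individual M-ratios noisy. Hierarchical fitting is appropriate, but an interval that barely excludes zero leaves the true difference anywhere from slight to large.

I would read this as moderate evidence that autistic participants monitor their mental rotation accuracy less efficiently, alongside being less confident overall, despite equal performance. It would not establish a general self-monitoring deficit. Next, inspect the rating distributions and simulate both groups with a common M-ratio and their own fitted criteria to check that the analysis does not create the gap. Then seek confirmation with more trials, ideally 150 to 200, and a second task to see whether it generalises.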